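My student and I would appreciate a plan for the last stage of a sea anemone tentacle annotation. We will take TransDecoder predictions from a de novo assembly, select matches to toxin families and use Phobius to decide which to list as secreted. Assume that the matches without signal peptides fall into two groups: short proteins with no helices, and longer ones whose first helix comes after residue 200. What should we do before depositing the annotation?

Look first at where the helices lie in the proteins you would reject, since that determines whether one run is enough. The troublesome case is a candidate from a secreted family with a helix near the N-terminus and no signal peptide. Such calls occur among ribbon worm toxin candidates, plausibly through starts predicted too far upstream. For a protein like that, I would try trimming to the methionine nearest the helix and rerunning Phobius, with a comparison against curated homologs for an anemone.

Neither of your groups fits that description. The short proteins have no helix to reconsider, and a helix beyond residue 200 is far outside the region where you would expect a signal peptide. You therefore have no sequences to put through a second run.

Save the Phobius output with its coordinates and software version, so that readers can see why each match was included or excluded. Leave the predicted starts as they are, apply the signal peptide filter once, and deposit the positives as putative secreted toxin candidates.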